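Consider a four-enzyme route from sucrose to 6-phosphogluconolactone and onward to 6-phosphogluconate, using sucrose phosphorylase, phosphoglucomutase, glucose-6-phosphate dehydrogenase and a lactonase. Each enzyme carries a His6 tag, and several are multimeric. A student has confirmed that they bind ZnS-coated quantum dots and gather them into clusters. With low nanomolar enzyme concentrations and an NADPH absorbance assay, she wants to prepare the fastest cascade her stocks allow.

Most people would combine the enzymes and add the dots last. This can sacrifice flux. Binding is fast and tight, so the order of arrival probably decides which enzymes become neighbors and share intermediates. Pathway order tends to beat premixing, while reverse order does worse.

Start with buffer and dots. Add the phosphorylase, mix gently, and wait 10 minutes. Repeat with the mutase, the dehydrogenase and the lactonase, in that sequence.

In a second preparation, add a quarter of the dots before each enzyme, leaving 10 minutes between additions. This can raise flux further on quantum dots, presumably because fresh surface captures more enzyme.

Prepare premixed and dot-free controls at identical enzyme concentrations. Give every tube the same final incubation, add substrates and cofactors, and measure early rates in triplicate. Avoid shaking, which reduces the benefit.

The proposed arrangement of neighbors is unconfirmed, and results differ among laboratories, so let this comparison decide which preparation you keep. Then titrate the dots at fixed enzyme concentrations, since particle supply can change output severalfold.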